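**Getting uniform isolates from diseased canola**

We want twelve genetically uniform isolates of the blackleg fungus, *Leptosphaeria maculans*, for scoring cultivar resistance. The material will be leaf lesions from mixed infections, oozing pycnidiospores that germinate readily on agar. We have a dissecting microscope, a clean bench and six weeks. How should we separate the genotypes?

**Best answer**

Purifying a mixture means passing it through very few founders, and the catch is whether such a small start survives. When each propagule must infect a living host before it can multiply, most lone ones are lost. Clubroot is like that, so it is better started from all the spores in one washed root cell. This establishes far more reliably and is usually nearly pure, probably because one genotype dominates the cell.

Your fungus grows on agar, however, so you can see that a spore has germinated before choosing it. Ordinary single-spore isolation is the right method.

Spread a dilute suspension on water agar, and incubate for a day or two. Cut out well-separated germlings, each arising from one spore, and move each to its own V8 agar plate.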